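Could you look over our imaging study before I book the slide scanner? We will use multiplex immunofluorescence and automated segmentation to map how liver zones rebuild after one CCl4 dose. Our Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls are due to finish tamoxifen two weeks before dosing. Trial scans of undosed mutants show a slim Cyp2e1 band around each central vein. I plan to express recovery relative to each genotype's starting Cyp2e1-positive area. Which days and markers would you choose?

Cyp2e1-positive area does not tell you how much tissue will die. With endothelial Wls deleted two weeks ahead, expect no visible damage despite that band. Your software would be scoring recovery in uninjured livers, and no normalization can correct that. Nor is there a general conversion from area to injury, since stellate Rspo3 deletion also narrows the band but protects only partly. Here is what I would do.

1. Move tamoxifen after CCl4. This change matters most, because both groups will then have normal zonation when injured. Dose on day 0 and follow with tamoxifen on three consecutive days, in mutants and Cre-only controls alike.
2. Add mice of both genotypes that receive vehicle and tamoxifen. Their scans show what deletion does by itself.
3. Bleed on day 2 and require similar ALT/AST rises. If they differ, you cannot assign later differences to repair alone.
4. Collect some livers on days 3–5 for H&E and F4/80 to confirm lesions and perivenous infiltrates. Do not let the classifier label tissue as dead because it lacks glutamine synthetase (GS) or Cyp2e1, as living mutant cells lose these too.
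5. Scan GS, Cyp2e1 and E-cadherin around days 5, 7 and 15, measuring each domain against its matching vehicle group. Controls should be nearly restored by day 7. Expect mutants to have almost no GS, a narrow Cyp2e1 band and perivenous E-cadherin on day 15.
6. Count E-cadherin spread as a defect only when it persists, because it also occurs on days 2–5 of normal repair.

The protection has been examined in few animals, so check your original schedule in a small pilot that includes a bleed before day 2. Also, this driver acts broadly in endothelium, so even excellent images will not separate sinusoidal from central vein Wnt sources.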